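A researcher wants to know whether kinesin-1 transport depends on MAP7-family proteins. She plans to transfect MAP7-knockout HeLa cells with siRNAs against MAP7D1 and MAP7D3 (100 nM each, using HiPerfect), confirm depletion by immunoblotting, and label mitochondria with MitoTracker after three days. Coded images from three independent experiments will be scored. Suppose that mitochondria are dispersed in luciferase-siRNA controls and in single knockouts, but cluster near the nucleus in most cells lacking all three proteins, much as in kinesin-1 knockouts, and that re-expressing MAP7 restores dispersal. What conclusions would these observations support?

Let's draw the tug of war. Kinesin-1 pulls mitochondria outward and dynein pulls them inward, so losing kinesin activity should produce perinuclear clustering. What else in our procedure could do that?

First we take the handling. HiPerfect and 200 nM total siRNA can stress cells or silence unintended genes, and MitoTracker can impair mitochondria at high doses. But the luciferase controls receive the lipid and dye and stay dispersed. More decisively, restoring MAP7 reverses clustering in cells given the same targeting siRNAs, which makes toxicity or off-target silencing an unlikely explanation.

Next we consider the tracks. Removing three microtubule-binding proteins could alter the network, and MAP7 rescue would repair that too. To explain the result, though, peripheral tracks would have to be substantially lost or rearranged in most cells while inward transport continued. Microtubules assemble without these proteins and have many other stabilisers, so modest changes are more plausible than such a collapse. The resemblance to kinesin-1 knockouts also fits the known ability of MAP7 proteins to bind and recruit that motor. A tubulin stain would be a useful confirmation.

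We can therefore conclude that MAP7-family proteins act redundantly to support kinesin-1-dependent mitochondrial distribution in HeLa cells. No single member tested is essential, losing all three mimics loss of the motor, and MAP7 alone suffices when the other two are depleted. These images do not distinguish motor recruitment from activation, or establish that every kinesin-1 cargo has the same requirement.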